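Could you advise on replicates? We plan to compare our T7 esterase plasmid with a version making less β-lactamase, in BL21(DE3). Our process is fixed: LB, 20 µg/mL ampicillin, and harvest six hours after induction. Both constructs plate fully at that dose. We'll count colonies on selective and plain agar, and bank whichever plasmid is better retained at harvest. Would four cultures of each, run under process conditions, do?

You might fear that selective plates will undercount the weaker marker, but both constructs plate fully at your dose.

Your edit does change two things together, and a comparison of that sort can't say which produced the benefit. Less β-lactamase means longer-lived ampicillin and less protein to make. In induced T7 cultures the retention gain can persist with no drug, probably through reduced burden, so crediting selection would require antibiotic-free cultures.

However, that error needs a claim about mechanism, and you are only picking a winner under the conditions in which you'll use it. Either explanation sends the same plasmid to the freezer.

Four of each is a sensible start. Grow them from separate colonies, run them side by side, calculate the selective-to-plain ratio for each culture, and bank the construct that is consistently higher.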